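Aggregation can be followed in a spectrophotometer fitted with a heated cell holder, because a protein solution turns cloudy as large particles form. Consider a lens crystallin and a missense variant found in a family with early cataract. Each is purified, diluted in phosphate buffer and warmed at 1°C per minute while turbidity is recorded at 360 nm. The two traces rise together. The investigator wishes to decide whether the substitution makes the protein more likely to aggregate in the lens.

These traces establish similarity only in dilute solution. Lens cells are packed with protein, and the shortage of free volume favours association. A weakness that is invisible in the cuvette may therefore emerge under crowding.

The appropriate design has four arms: wild type and variant, each with and without a crowder. Mix one volume of 1 mg/ml protein with three volumes of buffer or buffered 40% (w/v) Ficoll 70, giving zero or 30% Ficoll. Run at least three replicates at the same heating rate, and subtract a blank of the matching medium.

Define the aggregation temperature, Tagg, by one rule throughout. In each medium, calculate ΔTagg = Tagg(variant) − Tagg(wild type). Report both gaps and ΔTagg(Ficoll) − ΔTagg(buffer) with confidence intervals. A negative difference indicates a selective disadvantage for the variant. The wild type in Ficoll is indispensable, since the additive changes scattering and may shift both proteins.

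Evidence for such hidden defects is limited, and no typical shift is established. Titrate Ficoll and compare dextran and sucrose before attributing an effect to crowding itself.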